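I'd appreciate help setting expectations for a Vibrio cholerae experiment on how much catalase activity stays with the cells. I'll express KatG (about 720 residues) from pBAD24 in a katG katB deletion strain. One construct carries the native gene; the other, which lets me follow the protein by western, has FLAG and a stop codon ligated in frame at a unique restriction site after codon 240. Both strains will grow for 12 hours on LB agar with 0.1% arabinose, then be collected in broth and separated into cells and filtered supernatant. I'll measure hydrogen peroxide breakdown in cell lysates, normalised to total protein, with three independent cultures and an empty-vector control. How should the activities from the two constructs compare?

A FLAG tag can disturb folding or assembly, but eight residues at a terminus are often tolerated. Here the accompanying stop codon matters far more. Translation ends after residue 240 plus FLAG, removing two thirds of KatG. The missing portion includes the proximal histidine that binds the haem iron, the methionine of the Met-Tyr-Trp adduct needed for catalase activity, and the entire C-terminal domain. This fragment would be inactive with or without a tag.

The remaining steps cannot offset that loss. Arabinose can disturb V. cholerae cell shape and might increase leakage, while filters can adsorb released protein, but these affect apparent localisation. Residual broth and other peroxide-consuming components of the lysate should contribute only a small background, which the empty vector measures.

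The native construct should therefore give clear catalase activity, while the FLAG construct should match the empty vector. A western may show a band of roughly 27 kDa, or little if the fragment is degraded. Its low cellular activity would not indicate secretion, and its distribution would not represent native KatG. To follow active enzyme, place FLAG after the last sense codon of the full-length gene and confirm activity against the untagged version.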